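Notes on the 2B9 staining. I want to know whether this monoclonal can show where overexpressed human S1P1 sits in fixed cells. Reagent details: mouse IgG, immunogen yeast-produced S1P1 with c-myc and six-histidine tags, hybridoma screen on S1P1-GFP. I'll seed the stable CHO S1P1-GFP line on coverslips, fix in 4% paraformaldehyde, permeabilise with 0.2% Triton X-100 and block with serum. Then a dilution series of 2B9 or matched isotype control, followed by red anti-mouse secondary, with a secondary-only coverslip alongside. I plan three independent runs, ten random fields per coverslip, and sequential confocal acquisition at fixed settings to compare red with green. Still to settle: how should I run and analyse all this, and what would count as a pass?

A tagged immunogen can yield antibodies against c-myc or six-histidine. However, screening on S1P1-GFP selects for the shared receptor sequence, provided that construct lacks those tags. GFP was absent from the immunogen, so recognition of GFP is implausible.

False overlap could also come from green bleed-through or general antibody sticking. Sequential acquisition makes the former small, and the isotype and secondary-only coverslips would expose either. GFP supplies an independent map of the receptor, which unrelated staining is unlikely to match in both position and intensity.

The plan can run as written. A reasonable titration is roughly 0.1–10 µg/ml, with matched isotype concentrations and unsaturated settings. Fields and cell outlines should be chosen without viewing red. After background subtraction, the analysis should measure red-green correlation within each cell and mean red against mean green across cells, summarised by run. A pass is a concentration at which red clearly exceeds both controls, follows GFP at the membrane and in any vesicles, and rises with GFP expression in all three runs, with any GFP-negative cells near background. Rough working thresholds are threefold over isotype and a Pearson coefficient above 0.7. That would establish that 2B9 localises overexpressed human S1P1 under this fixation.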